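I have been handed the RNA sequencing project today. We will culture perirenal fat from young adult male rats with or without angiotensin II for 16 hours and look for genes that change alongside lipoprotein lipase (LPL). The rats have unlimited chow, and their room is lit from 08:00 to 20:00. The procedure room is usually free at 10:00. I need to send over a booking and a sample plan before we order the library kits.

The whole project assumes that LPL will fall, so I need fat that can respond. My first thought was that fed rats at 10:00 would do, but having eaten overnight is not enough. Suppression appears in fat taken six or twelve hours after lights-on and is undetectable at lights-on or mid-dark. It seems to depend on how much phospholipase C β4 (PLCβ4) is present to pass the signal along. Our usual slot is just two hours into the light, untested and uncomfortably near a time that fails. Deeper sequencing would not fix that.

First, I will book 14:00 for the first euthanasia, queue the remaining rats just after it, and write down the actual times. I will ask for food and water in every transport and holding cage, because fasting also depletes PLCβ4.

Next, I will dissect quickly, freeze a reserve piece, and divide each rat's perirenal fat between vehicle and 1 µM hormone. That is a reference dose, well beyond anything circulating. I won't pad the samples with inguinal fat, where LPL moves the opposite way. Preincubation will be identical throughout, as I don't know how long the tissue retains its starting state.

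Before making libraries, I want a qPCR pilot with collections at 08:00 and 14:00, since this window rests on little evidence. For each rat I will take LPL Ct minus reference Ct, then treated minus vehicle. I will compare those ΔΔCt values directly between times and use their spread to guide animal numbers, allowing that other genes may need more.

For sequencing, I will model counts with terms for rat and treatment. If LPL stays put, I will check my logs and blot the reserve for PLCβ4. Spare wells with 10-100 nM phorbol myristate acetate will show whether the pathway works beyond that enzyme.

Finally, I will state the collection time in the report. I chose it for LPL and cannot assume that it suits every gene.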